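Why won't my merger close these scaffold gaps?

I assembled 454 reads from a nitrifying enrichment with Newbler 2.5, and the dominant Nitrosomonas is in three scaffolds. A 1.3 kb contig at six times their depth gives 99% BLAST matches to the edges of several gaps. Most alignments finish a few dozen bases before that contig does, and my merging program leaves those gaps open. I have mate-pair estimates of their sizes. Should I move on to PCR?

You can probably close many of them with what you have. Sixfold relative depth suggests about six copies of a repeat collapsed together. The contig's ends can carry on into the DNA beside one copy, so they disagree with the flanks of the others. A program that wants end-to-end overlaps will refuse those real bridges.

Take the last 1,000 bases facing each gap and search both strands of all contigs. Keep hits that point into the gap in the right orientation, using above 95% identity and an E-value below 1e-10 as starting values for the aligned stretch alone. No safe tip length has been established, so inspect the leftovers and search with them too. Finding one beside another gap supports the explanation.

Now the essential edit is to delete the mismatching repeat tip at each join and keep the unique flank. Merge afterwards, including the overlap once. Forcing an untrimmed merge imports another site's DNA, and concatenating also duplicates bases.

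Reuse the contig wherever it fits, compare added lengths with your estimates, and remap the pairs. Save PCR for whatever remains unresolved.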